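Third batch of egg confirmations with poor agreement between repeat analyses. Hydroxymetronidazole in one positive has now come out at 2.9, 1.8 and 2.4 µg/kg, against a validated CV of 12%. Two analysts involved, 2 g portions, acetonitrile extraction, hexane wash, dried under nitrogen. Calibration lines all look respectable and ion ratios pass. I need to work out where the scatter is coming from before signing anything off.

My first suspect is the nitrogen dry-down, since nitroimidazoles can be lost when tubes are overheated or left dry. Those three results give a CV of about 23%, which alone is weak evidence against 12%, but three poor batches justify holding the sign-off.

Start with the data you have. Sort results and raw internal standard areas by analyst, day and evaporator position. Erratic areas suggest preparation losses or suppression. Deuterated hydroxymetronidazole added before extraction should correct for both, but deuterated metronidazole won't reliably track the metabolite. Use the matched standard, allow 15 minutes' contact, and evaporate at no more than 40 °C, stopping at about 100 to 200 µL and making up to a fixed volume.

If you already use the matched standard, or spiked QCs agree while incurred samples scatter, subsampling becomes the favourite. Thawed egg separates, and yolk and white carry different concentrations. Thaw completely, rehomogenise the whole sample and weigh immediately. Disperse each portion thoroughly on adding acetonitrile, because clumps trap residue. Keep samples at -20 °C in single-use portions away from light, and check whether results fall with storage time or thawing. Hydroxymetronidazole declines over weeks in refrigerated egg, which internal standards and fresh spikes won't reveal, though that would give a steady fall rather than your down-and-up pattern.

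The third candidate is measurement at this low level. The metabolite elutes early, where suppression is worst, and a respectable line can hide a poor bottom end. Use 1/x weighting, check the back-calculated low calibrants and both analysts' integration, and reconstitute in mostly aqueous solvent. Check too that the 12% was within-laboratory reproducibility near 2 µg/kg.

To separate these in a day, have each analyst extract four portions of one well-mixed incurred sample and four blanks spiked at 2.5 µg/kg, then inject one extract six times. Scattered reinjections implicate the instrument, scatter in both sets implicates preparation, and scatter only in incurred portions points to mixing or extraction. An offset between analysts calls for comparing their pipettes, solutions and technique.

Passing ion ratios support the identification, but rerun the affected positives from frozen portions after the fix before judging them against your decision limit.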